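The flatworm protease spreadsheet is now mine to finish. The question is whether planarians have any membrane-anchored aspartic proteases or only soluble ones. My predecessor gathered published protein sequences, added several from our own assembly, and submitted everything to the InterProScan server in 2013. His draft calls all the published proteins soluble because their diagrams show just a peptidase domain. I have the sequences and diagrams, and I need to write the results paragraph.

Before I repeat his conclusion, can I show that anything looked for a helix? I can't. Published proteins may have been identical to UniProt records, and back then the server could quietly leave out their transmembrane predictions, apparently for licensing reasons. Changing a single residue brought those predictions back. His negatives stay undetermined until I retest them.

So my first task is running standalone TMHMM and SignalP on the whole unedited set, keeping his diagrams for domains. Simply resubmitting might fetch stored matches again. I don't know how widespread the omission was, as the evidence is slight. I can test the current server with a known UniProt membrane protein and a copy differing by one residue, watching for helices found only in the copy.

After that, I'll use transcripts and homologs to look for missing ends. I'll separate likely N-terminal signal peptides from C-terminal helices past the catalytic domain, which suggest real anchors. My paragraph will say "predicted soluble" only where a full-length protein was actually tested and had no anchor.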